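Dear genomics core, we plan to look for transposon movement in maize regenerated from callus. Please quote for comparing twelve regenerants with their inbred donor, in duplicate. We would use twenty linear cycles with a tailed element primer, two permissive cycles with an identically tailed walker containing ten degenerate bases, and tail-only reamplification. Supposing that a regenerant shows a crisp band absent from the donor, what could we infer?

Dear colleagues, such a band could arise by two routes, one with few starting points and a single bottleneck, the other with many starting points and two bottlenecks in succession. If the bottleneck is tight enough, the first route supplies nearly everything, however impressive the second looks on paper.

In your assay the bottleneck is probably walker priming. Strands extended from the element face it once, and fragments from elsewhere face it twice. Estimating artifacts from the abundance of walker sites would put their share far too high, and you could write off real transposition as stray amplification.

Because you allow only two permissive cycles after linear enrichment, expect a crisp band to be a true element junction. Whether it is new is a separate matter, since the display is not known to recover every insertion in the donor.

Our quote will include first rounds with each primer alone and with both for every template, all reamplified. Only the paired reactions should have discrete bands. We would clone your candidate, since both ends carry the same tail, confirm that element sequence runs beyond the primer into a flank, and test the donor by PCR across that junction. Please keep the permissive cycles at two even if bands are faint. If walker-only controls show bands or heavy smearing, we will lower the number to one before interpreting any differences.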